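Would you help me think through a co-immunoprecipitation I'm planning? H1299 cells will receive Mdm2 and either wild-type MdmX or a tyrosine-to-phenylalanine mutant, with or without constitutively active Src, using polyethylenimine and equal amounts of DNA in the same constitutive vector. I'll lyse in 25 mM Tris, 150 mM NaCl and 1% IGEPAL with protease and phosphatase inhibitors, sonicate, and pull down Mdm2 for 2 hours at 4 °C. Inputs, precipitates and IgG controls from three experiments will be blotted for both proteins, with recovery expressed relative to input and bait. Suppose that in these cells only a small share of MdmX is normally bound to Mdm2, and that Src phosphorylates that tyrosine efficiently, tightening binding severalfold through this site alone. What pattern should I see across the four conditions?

The obvious expectation is that Src increases recovery of wild-type MdmX with Mdm2 and leaves the mutant unchanged. Phenylalanine preserves the aromatic ring but cannot be phosphorylated, so the mutant should retain basal binding while losing the response. Because only a small share of MdmX starts out bound and phosphorylation is efficient, tighter binding has room to show up as more complex.

That reading could be undone if Src simply raised the amounts of Mdm2 or MdmX, for example by stimulating the vector's promoter, so that more came down with no change in affinity. To mislead you, though, the increase would have to go uncorrected and favour the wild type. You are measuring both proteins and expressing recovery relative to input and bait, which exposes and largely corrects such changes. Both MdmX forms also use the same vector, so a general boost in expression would affect the mutant too. Abundance is therefore a poor explanation for a severalfold normalised increase confined to the wild type.

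The straightforward prediction holds. Without Src, wild-type and mutant MdmX should show similar, low recovery. With Src, wild-type recovery should rise clearly, up to severalfold, while the mutant stays near its baseline. The IgG lanes should be essentially empty, leaving wild-type MdmX plus Src as the one high condition of the four.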